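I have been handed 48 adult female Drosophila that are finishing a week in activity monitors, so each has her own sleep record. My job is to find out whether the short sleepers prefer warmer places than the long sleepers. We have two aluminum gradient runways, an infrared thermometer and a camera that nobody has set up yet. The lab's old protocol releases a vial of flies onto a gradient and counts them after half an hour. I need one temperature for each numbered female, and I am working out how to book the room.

A fly alone on a gradient settles at her preferred temperature in about three minutes. One reading then gives much the same answer as waiting ten or twenty, so I can leave the camera in its box.

The half hour belongs to group assays. If I borrowed it, with two minutes of handling per fly, each runway would be busy for nearly thirteen hours. Preference rises through the light period, so the last females would read warmer simply for being last. At five minutes per fly, each runway takes 120/5 = 24 flies in two hours, and all 48 fit into one afternoon.

This is what I will do.

1. I will coat the walls and ceilings with Fluon, set an 18–30°C gradient and allow ten minutes for equilibration. The room stays near 25°C and 50–65% humidity, under steady light.
2. I will check the infrared thermometer against a contact probe, since bare metal and plastic lids distort its readings.
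3. I will book two hours in the flies' mid-afternoon and interleave short and long sleepers on both runways.
4. Each female goes in alone and stays undisturbed for three minutes. I then record the temperature where she sits.
5. I will retrieve her, recheck the gradient and enter the value beside her sleep record.

The evidence for this timing is limited, so first I will compare 3, 10 and 20 minutes on our runways, using about a dozen spare flies per duration. I will lengthen the trial only if the drift matters against the effect I am after, for which the 1–2°C shift caused by sleep disruption is a rough guide. I will also confirm that spare flies choose warmer spots later in the day, cooler ones when kept in darkness, and similar ones on consecutive days.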